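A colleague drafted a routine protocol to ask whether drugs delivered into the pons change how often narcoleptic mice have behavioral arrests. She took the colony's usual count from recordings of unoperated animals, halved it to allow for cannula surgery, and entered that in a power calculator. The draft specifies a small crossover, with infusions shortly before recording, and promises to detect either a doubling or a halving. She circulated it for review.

Most people would start with just such a discount, yet it can leave the control rate ten times too high. With a pontine implant and a fresh vehicle infusion, only about a twentieth of arrests may remain. Experience with intraperitoneal saline is misleading here, because that route leaves counts near baseline.

She should redo the calculation at 5% of the colony rate, bracketed by 2% and 10%. The number of mice for 80% power at two-sided 5% is about 7.85 × [1/m + 1/(Rm)] / (ln R)², with R the rate ratio and m the expected vehicle count per animal summed over sessions. If m is 0.5, a fivefold rise takes about eight mice, a doubling about fifty, and a halving about a hundred. Her small crossover can therefore promise only to detect large increases.

Because the 5% figure is provisional, she should replace it with pilot measurements taken before implantation, after healing and after vehicle. She should also note that a rise which stays below the preoperative level may partly reflect reversal of the procedure's effect.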